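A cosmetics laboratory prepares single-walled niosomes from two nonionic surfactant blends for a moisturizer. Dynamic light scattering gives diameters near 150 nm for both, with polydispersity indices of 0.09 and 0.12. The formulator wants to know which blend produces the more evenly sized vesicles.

A small shell's mass scales as R², so its light scattering scales roughly as R⁴. The index, derived from intensity-weighted decay rates, therefore neglects small particles and magnifies aggregates. Even 0.09 cannot establish narrowness or superiority.

X-ray intensity from thin shells follows [sin(qR)/(qR)]², vanishing at q = nπ/R. Differing radii fill those minima, so their depth encodes width.

Accordingly, check morphology by TEM, record small-angle X-ray scattering from below π/R, and fit a shell model including instrumental smearing. Prefer the blend with the smaller radius standard deviation relative to its mean.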